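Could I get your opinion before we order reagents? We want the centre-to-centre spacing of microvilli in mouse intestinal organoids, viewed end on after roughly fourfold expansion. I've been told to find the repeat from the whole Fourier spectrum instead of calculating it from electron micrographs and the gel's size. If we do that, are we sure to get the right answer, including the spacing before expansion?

It gives you the expanded spacing, provided the microvilli are resolved, but native spacing requires an independent reference for that structure. Procyclic trypanosome corset spacing runs about a quarter above its gel-scaled electron microscopy value while cell length follows the gel. Assume neither a match nor that offset for microvilli.

Transform about ten face-on patches, search each full spectrum and invert the strongest periodic band's frequency. Back-transformed, that band should recover most of the array, unlike the remainder. This period is the distance between rows, so multiply by 2/√3 for hexagonally packed neighbours. Report that expanded distance with the gel factor.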